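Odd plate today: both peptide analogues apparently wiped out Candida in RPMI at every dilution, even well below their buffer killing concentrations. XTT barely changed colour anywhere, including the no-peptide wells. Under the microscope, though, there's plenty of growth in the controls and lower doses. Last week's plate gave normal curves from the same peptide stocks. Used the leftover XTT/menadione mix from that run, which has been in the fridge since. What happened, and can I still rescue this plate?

The stored XTT/menadione mix has almost certainly gone off. Your no-peptide wells contain growing cells but gave no colour, so the readout failed and the apparent killing isn't real. The mix keeps poorly and should be made just before use.

The plate may well be rescuable. First photograph the wells, score growth by eye and read OD at 600 nm, which gives you an endpoint whatever happens next. Then make fresh XTT at 0.5 mg/ml in warm PBS, adding menadione to your usual concentration at the last moment. Try it on one no-peptide well or some spare live cells, which should turn orange within an hour or two at 37°C. If they don't, replace the menadione stock first, then the XTT.

If that works, spin the plate, gently remove the old liquid and add 100 µl of fresh mix per well. Adherent biofilms don't need the spin. Incubate in the dark for one to two hours and read at 490 nm against a cell-free blank, ideally after moving the supernatant to a clean plate.

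Treat the rescued curves as provisional, since the cells have had extra growth time and menadione exposure, and repeat the plate for any numbers you'll report. For next time, freeze XTT alone in single-use aliquots, protected from light.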